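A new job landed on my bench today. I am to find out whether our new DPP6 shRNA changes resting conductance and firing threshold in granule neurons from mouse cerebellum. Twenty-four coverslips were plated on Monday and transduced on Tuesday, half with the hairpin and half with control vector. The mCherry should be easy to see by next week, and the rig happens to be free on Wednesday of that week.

That Wednesday is day 9. Bright mCherry will tell me that the vector is expressed, but the neurons will still be developing electrically. They stabilise at around two weeks, and DPP6 knockdown has a much larger effect on conductance by then. Recording early could make me dismiss a good hairpin. Controls from the same day would cancel drift without supplying the missing effect, and normalising to capacitance would not supply it either.

So I am moving my booking to days 14–18 after plating, extending the feeding schedule and reserving spare coverslips. Before trusting the comparison, I want control cells that fire repetitively in blocker-free solution, with resting potential and input resistance level from day to day. Then I will alternate the groups, calculate G = ΔI/ΔV from small steps near rest, and record threshold current, resting potential and capacitance.

The support for this timing is only qualitative, so I cannot scale up an early measurement. If I doubt our culture protocol, I will pilot both groups around days 10, 14 and 18 first.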